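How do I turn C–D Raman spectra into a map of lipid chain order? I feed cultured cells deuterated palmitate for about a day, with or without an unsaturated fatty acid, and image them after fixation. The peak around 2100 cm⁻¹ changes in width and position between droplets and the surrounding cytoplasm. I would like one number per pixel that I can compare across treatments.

Calibrate against mixtures of dipalmitoylphosphatidylcholine-d62 (DPPC-d62) and unlabeled dioleoylphosphatidylcholine (DOPC). Phospholipids may seem odd models for neutral lipid droplets, but their band shapes cover almost everything you should encounter.

The tempting alternative, palmitic acid-d31 with oleic acid, also changes shape with ratio, yet it can miss palmitate-loaded droplets throughout the series. Uneven mixing is the likely reason. Staying with liquid mixtures does not help, because these droplets are ordered and have a sharper peak at lower wavenumber.

1. Define x as DOPC/DPPC-d62, and prepare chloroform solutions at every 0.5 from 0 to 8. Dry them onto calcium fluoride.
2. Take roughly ten room-temperature spectra across each spot. Make sure they agree and that the series reproduces droplets from your contrasting treatments.
3. Keep 2000–2300 cm⁻¹, subtract the slope, and normalize.
4. Build y(x) by regressing each wavenumber's intensity on x with piecewise cubic Hermite polynomials, placing knots at 0, 2, 4, 6 and 8.
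5. Fit each sufficiently bright pixel to αy(x) + βb + γν + δ by least squares, where b is your measured background and ν is wavenumber. Require α and β to be nonnegative, and map x.
6. Look at the residuals near x = 0. Label droplets that peak below pure DPPC-d62 as out of range, because they are probably more ordered than their score suggests.

Expect palmitate-loaded droplets near 0, cytoplasm around 2–4, and droplets rich in unsaturated fat up to about 5–8. These numbers describe order, so do not quote them as composition or viscosity.

Optionally, simulate matching bilayers and fit their palmitoyl gauche/trans ratio to p + rxⁿ/(q + xⁿ). This conversion assumes conformation controls the band, and its plateau makes high scores hard to distinguish.

Validation is largely limited to overlays with fixed HeLa spectra. Set tolerances from your replicates, and repeat the checks for other cells or temperatures.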